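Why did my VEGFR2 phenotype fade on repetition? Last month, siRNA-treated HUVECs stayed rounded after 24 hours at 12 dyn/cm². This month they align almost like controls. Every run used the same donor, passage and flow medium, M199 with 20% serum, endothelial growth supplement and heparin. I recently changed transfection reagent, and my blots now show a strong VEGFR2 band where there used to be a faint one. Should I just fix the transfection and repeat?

Yes, fix the transfection. Your blot shows that the cells now retain much of their receptor, which is a straightforward reason for them to behave like controls.

A vanishing VEGFR2 phenotype can have another cause when the basal flow medium changes. HUVECs depend on this receptor for alignment and elongation in M199, but manage both after knockdown in EBM-2 with 2% serum. You used the same M199 recipe throughout, so that explanation does not apply, and comparing media would not help you here.

Return to the old reagent, or titrate the new one against siRNA dose in static wells. Choose conditions that restore your earlier depletion while leaving a healthy, confluent monolayer. Check protein at the times when flow would begin and end, since the knockdown must last through the experiment.

Then repeat your usual run alongside non-targeting siRNA, summarizing orientation and elongation per channel. Record this month's runs as having inadequate depletion, based on the blots, and set a depletion threshold before looking at any new images.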